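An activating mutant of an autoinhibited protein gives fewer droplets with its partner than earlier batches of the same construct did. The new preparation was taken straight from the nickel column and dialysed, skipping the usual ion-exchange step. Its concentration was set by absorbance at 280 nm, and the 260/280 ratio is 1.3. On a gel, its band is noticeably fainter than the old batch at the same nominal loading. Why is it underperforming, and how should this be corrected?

Most likely you are adding much less protein than you think. A 260/280 of 1.3, against about 0.6 for pure protein, indicates nucleic acid that ion exchange would have removed. It inflates A280, explaining the faint band, and may also alter condensation directly.

1. Restore the ion-exchange step. If nucleic acid persists, treat with Benzonase and magnesium, then repeat the nickel column with a 1 M NaCl wash.
2. Confirm a ratio near 0.6, then remeasure the concentration and check it on a gel beside the old batch.
3. Compare both batches in the droplet assay, using the same partner stock and buffer.

For a quick diagnosis, match the batches by band intensity. Restored droplets implicate concentration alone. If cleaned, matched protein still underperforms, check for aggregation by gel filtration.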